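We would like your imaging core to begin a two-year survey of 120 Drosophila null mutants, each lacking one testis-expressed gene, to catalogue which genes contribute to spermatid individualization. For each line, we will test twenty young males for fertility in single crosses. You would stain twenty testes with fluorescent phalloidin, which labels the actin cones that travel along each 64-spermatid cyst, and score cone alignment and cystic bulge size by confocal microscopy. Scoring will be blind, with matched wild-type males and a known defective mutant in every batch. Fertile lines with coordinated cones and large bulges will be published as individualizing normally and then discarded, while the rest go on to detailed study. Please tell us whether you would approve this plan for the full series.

Approval depends on whether a line can pass these tests while individualizing badly, since passing lines will be published and then lost. Scorer bias and staining drift are covered by blinding and the batch controls. Twenty testes should reveal any reasonably penetrant cone defect. Phalloidin also labels the muscle sheath, but confocal sectioning separates that from the cysts. None of these warrants a change.

The remaining question is what the stain represents. Individualization removes cytoplasm and encloses each of 64 spermatids in its own membrane. Phalloidin shows the machinery doing this, but not the membranes left behind, which routine detergent permeabilization also disrupts. Aligned cones establish coordinated travel, and a large bulge establishes that much cytoplasm has been collected. A mutant defective in membrane remodelling could show both while leaving groups of tails within a shared membrane.

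Fertility might seem to close that gap. However, males make sperm in considerable excess, and a single cross can succeed when a large fraction of spermatids fail. Complete failure would be caught, but partial failure could pass both tests. The known defective mutant does not help, because it validates detection only of its own kind of defect.

How many lines would be misclassified is unknown. The blind spot itself is fairly certain, and partial contributors are among the genes this catalogue is meant to find. Resolving membranes between tightly packed tails requires transmission electron microscopy, where cross-sections of mature cysts allow a direct count of separately enclosed spermatids. A small pilot would not clear the remaining lines, since each gene could fail differently.

The plan should not be approved for the full series as written. It can proceed with the same fertility and confocal work, provided that each passing line also has mature cysts from a few males scored blind by electron microscopy against matched wild type before being called normal or discarded. Any line still awaiting that examination should be kept and described only as fertile with normal cone and bulge morphology.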